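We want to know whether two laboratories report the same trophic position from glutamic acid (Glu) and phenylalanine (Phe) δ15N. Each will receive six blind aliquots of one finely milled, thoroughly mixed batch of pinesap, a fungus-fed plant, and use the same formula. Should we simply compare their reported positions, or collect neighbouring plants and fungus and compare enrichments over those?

Best answer: Uneven subsamples are the usual objection, but your milling and mixing deal with that.

What caught my eye was an index whose anchor can shift, which can erase a real signal. Protein pull-downs have that trouble when binding increases recovery of the bait used as the denominator. In plants like pinesap, Phe can lie 11–20‰ above the fungus with Glu little changed, so the index looks autotrophic.

To mislead you, however, that shift would have to differ between the things compared, or you would have to be inferring diet. Both laboratories get identical powder, so whatever the living plant did cancels between them.

Take your first option. Calculate each laboratory's mean position, then report the difference with a confidence interval from the replicate aliquots. You need no further fieldwork.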